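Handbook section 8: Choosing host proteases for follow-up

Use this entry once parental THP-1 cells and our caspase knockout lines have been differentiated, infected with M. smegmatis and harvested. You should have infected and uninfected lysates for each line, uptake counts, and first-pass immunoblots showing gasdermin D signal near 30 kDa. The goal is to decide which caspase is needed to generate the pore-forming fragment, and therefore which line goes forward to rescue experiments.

1. Put stimulated parental lysate on every gel, using 100 ng/mL LPS for four hours and then 20 µM nigericin for 30 minutes. This locates the canonical fragment. Infection can add a second one so close that neither a ladder nor agreement between antibodies identifies the right band.

2. Run 20 µg of each lysate well into a 12% Bis-Tris gel and image briefly. If the bands merge, a persisting neighbor could mask loss of the canonical fragment, and you would discard the relevant knockout.

3. Score only the band co-migrating with the reference. Check lone bands too, since the survivor in a knockout could be either species.

4. Divide each knockout's band/actin by the infected parental value. Advance lines with a reproducible decrease and comparable uptake, because poorer infection could also reduce cleavage.

5. Log the other band separately as unassigned. Little is known about it, including its protease and activity, so do not assume the two change together.

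6. Measure LDH release before extending the conclusion to death, because cleavage alone does not establish pyroptosis.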